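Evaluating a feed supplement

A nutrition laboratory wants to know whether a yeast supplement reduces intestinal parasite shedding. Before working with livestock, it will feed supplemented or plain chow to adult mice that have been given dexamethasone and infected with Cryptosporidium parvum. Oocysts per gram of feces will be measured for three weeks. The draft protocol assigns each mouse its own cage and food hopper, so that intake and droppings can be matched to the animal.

The most valuable change is to keep the mice in groups of four and measure food intake by cage. Living alone can weaken this infection considerably. Expect only a little over half of isolated mice to shed detectably, compared with nine in ten or more in groups, and expect counts several times to tens of times lower. If animals on plain chow barely shed, even a useful supplement may appear inert.

Set up the work in six steps.

1. Keep four mice in every cage throughout. Pairs cannot be assumed to serve as well.

2. Allocate diets randomly to whole cages. Use one shipment or block by shipment, because gut microbiota vary between deliveries.

3. Mark the animals and sample all of them repeatedly. Collect pellets directly, or stand each mouse in a clean beaker for about ten minutes before returning it. This matches droppings to animals without prolonged isolation.

4. Estimate shedding and variance in a pilot housed the same way. Multiply the sample size for independent mice by 1 + (m − 1)ρ, where m is mice per cage and ρ is the within-cage correlation. With fours and an assumed ρ of 0.2, ten mice per diet become sixteen. Try several correlations and add cages as needed.

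5. Average each animal's counts over time, including nonshedders. Analyze log(mean + 1) using cage means or a random cage effect.

6. Before judging the supplement, confirm that controls shed as often and as heavily as planned. Check some microscopy results, including negatives, by quantitative PCR, and report housing, deaths and separations.

The housing effect has no established cause, its size rests on limited evidence, and its influence on treatment responses is untested. If individual intake is essential, pilot single housing first and check power with only 40% shedding and much lower counts.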